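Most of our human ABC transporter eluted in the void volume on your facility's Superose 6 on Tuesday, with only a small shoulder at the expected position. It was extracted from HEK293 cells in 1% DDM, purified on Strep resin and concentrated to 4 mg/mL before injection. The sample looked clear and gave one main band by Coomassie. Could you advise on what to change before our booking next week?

Your transporter is most likely aggregating because DDM alone strips away stabilizing lipids. Soluble aggregates can look clear and still give a clean band. I'd address these causes in order:

1. For detergent instability, extract in 1% DDM with 0.2% CHS, or 1% LMNG with 0.1% CHS, then exchange into 0.02% GDN on the resin. Make sure the SEC buffer contains detergent too.

2. For aggregation during concentration, inject at about 1 mg/mL. Use a 100 kDa concentrator and mix between short spins, since protein builds up at the membrane.

3. For handling damage, finish in one day at 4 °C, with 150 mM NaCl and 10% glycerol. Clear the extract at 100,000 g for 45 minutes, because membrane fragments also run in the void.

Before your booking, extract small aliquots in each detergent mix and compare them by fluorescence SEC if you have a GFP tag. Otherwise, do small Strep purifications and follow tryptophan fluorescence. Run the eluate before and after concentration: a good dilute trace implicates the concentrator, while a void peak in both points upstream.

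If everything aggregates, try adding a known inhibitor throughout, or expressing at 30 °C and harvesting earlier. On the day, spin the sample hard just before injection and bring some unconcentrated eluate as a backup.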